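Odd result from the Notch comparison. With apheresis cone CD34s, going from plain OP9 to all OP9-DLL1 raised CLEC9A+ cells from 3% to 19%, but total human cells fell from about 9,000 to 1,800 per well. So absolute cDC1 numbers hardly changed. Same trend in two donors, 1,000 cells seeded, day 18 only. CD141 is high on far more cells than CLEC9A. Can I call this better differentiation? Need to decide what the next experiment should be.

Not yet. You have about 270 versus 340 CLEC9A+ cells per well, so you can claim sixfold enrichment with similar yield. DLL1 probably favours cDC1s while restricting progenitor growth, but simply suppressing other lineages would look the same. Broad CD141 staining is common in culture and doesn't identify cDC1s by itself.

I would make the next experiment a DLL1 titration with a time course:

1. Use 0, 10, 25, 50 and 100% OP9-DLL1 at constant total feeder density, with triplicates from at least three donors. My bet is that a mixture gives the best yield.
2. Harvest at days 7, 14, 18 and 21 with counting beads and a viability dye, since day 18 alone could miss a shifted peak.
3. Count live human CD45+ CLEC9A+ CD141+ cells per input cell, confirming identity with XCR1 or CADM1. Include CD1c, CD14 and CD123 to see what disappears.
4. Add an arm seeded directly on irradiated human bone marrow mesenchymal stromal cells mixed 3:1 with OP9-DLL1, as ninefold growth even on OP9 leaves little to work with. Non-mobilised cone progenitors can grow poorly on OP9 or in cytokines alone, and human stroma can support growth while DLL1 supplies Notch. Results vary between labs, so judge it against your 25% OP9-DLL1 wells.

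More confirmed cDC1s per input would justify claiming better production, whereas flat numbers at every dose and time would favour enrichment alone. Check that both feeder layers stay intact, since a deteriorating DLL1 layer could also explain the loss. If every mixture suppresses growth, start on OP9 and transfer to DLL1 after a week.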